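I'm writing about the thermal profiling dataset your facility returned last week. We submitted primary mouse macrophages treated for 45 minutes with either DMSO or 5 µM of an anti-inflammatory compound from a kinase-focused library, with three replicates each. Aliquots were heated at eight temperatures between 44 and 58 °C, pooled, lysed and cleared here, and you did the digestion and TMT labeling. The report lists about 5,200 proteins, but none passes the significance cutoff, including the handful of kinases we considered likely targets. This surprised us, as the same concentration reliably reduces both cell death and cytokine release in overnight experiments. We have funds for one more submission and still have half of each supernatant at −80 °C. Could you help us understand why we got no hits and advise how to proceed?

The likeliest explanation is that pooling diluted small shifts. Across 44 to 58 °C, a 1 to 2 °C shift may change the pooled signal by only 10 to 20%, which is easily missed with three replicates. Rerunning your frozen supernatants would retain that limitation, so please hold off resubmitting.

First, check your candidates in the unfiltered results:

- Small, consistent changes suggest limited sensitivity, which calls for narrower heating and more replicates. If replicates cluster by mouse, a paired reanalysis may recover hits.
- Missing or sparsely measured kinases indicate inadequate coverage. Blot the leftovers for them, and consider deeper fractionation.
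- Well-measured but unchanged kinases may bind without shifting, or may not be the targets. The overnight effect could also require slow uptake or metabolism, so test whether 45 minutes of pretreatment blocks an early signaling event.

For the final submission, I would use fresh cells with DMSO, 5 µM and, if tolerated, 20 µM compound, with five replicates each in one TMTpro set. Pool a narrower window at and above your candidates' midpoints, established by a pilot blot, and extend treatment to two or three hours if early signaling is unaffected. Confirm that a known inhibitor shifts its target before sending anything.

If that control works but your candidates stay flat, kinobead competition is probably the better use of the funds, since it doesn't depend on thermal stabilization.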